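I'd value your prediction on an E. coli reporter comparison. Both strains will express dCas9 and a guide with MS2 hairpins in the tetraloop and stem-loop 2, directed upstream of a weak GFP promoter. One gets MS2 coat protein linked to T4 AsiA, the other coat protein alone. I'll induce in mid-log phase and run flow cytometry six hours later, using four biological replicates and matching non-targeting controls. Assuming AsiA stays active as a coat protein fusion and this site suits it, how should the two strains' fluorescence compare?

The comparison depends on the modified guide bringing dCas9 to the site and presenting hairpins that coat protein can bind. One possible failure is that the insertions disrupt guide folding or loading, leaving both strains at baseline. However, the tetraloop and stem-loop 2 protrude from the Cas9–guide complex, and their tips contribute little to protein binding, which is why they are standard positions for aptamers. Targeting would have to be largely lost to conceal activation. A modest reduction in guide abundance or occupancy is more plausible and would only reduce the size of the response.

A second consideration is that AsiA binds σ70 even when it is not recruited to DNA. Strong expression of the fusion could slow growth and alter cell size, GFP dilution and basal transcription, whereas coat protein alone would not do so to the same extent. This could distort a small raw difference between strains. The matching non-targeting controls carry the same burden, however, so each strain's targeting to non-targeting ratio largely removes it. Severe toxicity would be apparent in growth and light scatter and would call for lower induction.

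With coat protein alone, the complex occupies the upstream site but has no activating contact with RNA polymerase. With the fusion, AsiA is held near the promoter, where it can engage the σ70 holoenzyme. A weak promoter leaves ample room for an increase, and six hours is sufficient for GFP to accumulate and mature.

Given an active fusion and a suitable site, the AsiA strain with the targeting guide should be clearly brighter than both the coat-protein-only strain and its own non-targeting control. A severalfold increase is a reasonable rough expectation, although the exact size depends on the promoter, linker and expression level. The coat-protein-only strain should remain near its non-targeting baseline.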